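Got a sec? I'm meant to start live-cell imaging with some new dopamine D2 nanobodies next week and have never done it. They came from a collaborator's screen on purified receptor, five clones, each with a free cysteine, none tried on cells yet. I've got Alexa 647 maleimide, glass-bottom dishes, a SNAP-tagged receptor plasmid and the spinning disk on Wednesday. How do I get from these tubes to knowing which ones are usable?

Find out which clones bind live cells before fussing over imaging, because screens on purified receptor often yield binders to the intracellular face. Ask your collaborator today which ligands were used in expression, purification or screening, even if washed out, since some clones may bind cells only with that exact drug present. Also check whether your SNAP tag is on the extracellular N terminus. You'll need a cell-impermeant SNAP dye, such as SNAP-Surface 488.

1. This week, treat 100 to 200 µg of each clone at about 50 µM with 0.5 mM TCEP for 20 minutes on ice, then desalt into PBS at pH 7.2. Keep reduction mild to spare the internal disulfide.
2. Immediately add a threefold molar excess of maleimide and leave for two hours on ice in the dark. Desalt twice, aiming for 0.7 to 1 dye per protein, and check for free dye on a fluorescent gel scan.
3. On Monday, seed HEK293 cells on poly-D-lysine-coated dishes, and transfect early Tuesday. Allow two dishes per clone, plus controls and spares.
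4. On Wednesday, label with 1 µM SNAP dye for 30 minutes at 37 °C and wash three times. Give one dish per clone 10 µM purification ligand for 30 minutes (at 4 °C for an agonist), keeping 5 µM present through staining, washing and imaging. Give the other vehicle.
5. Add 100 nM nanobody in HEPES-buffered HBSS with 0.1% BSA for 20 minutes at room temperature, which limits internalisation. Image before and after a quick wash, as fast-dissociating clones can vanish.
6. Use a 60x objective, low laser power and 100 to 200 ms exposures, with identical settings throughout. Check bleed-through on a SNAP-only dish.

A usable clone outlines SNAP-positive cells, tracks their brightness and leaves untransfected neighbours dark. Titrate those from 1 to 300 nM and use the lowest concentration giving good contrast. Clones that need ligand only suit experiments that can tolerate the drug.

Retry negatives at 1 µM, with vehicle, the purification ligand, an agonist and two dissimilar antagonists, then on fixed, permeabilised cells. Staining only after permeabilisation suggests an intracellular epitope, and those clones may work as GFP-fused intrabodies. If all five fail, check that the labelled material still binds purified receptor.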